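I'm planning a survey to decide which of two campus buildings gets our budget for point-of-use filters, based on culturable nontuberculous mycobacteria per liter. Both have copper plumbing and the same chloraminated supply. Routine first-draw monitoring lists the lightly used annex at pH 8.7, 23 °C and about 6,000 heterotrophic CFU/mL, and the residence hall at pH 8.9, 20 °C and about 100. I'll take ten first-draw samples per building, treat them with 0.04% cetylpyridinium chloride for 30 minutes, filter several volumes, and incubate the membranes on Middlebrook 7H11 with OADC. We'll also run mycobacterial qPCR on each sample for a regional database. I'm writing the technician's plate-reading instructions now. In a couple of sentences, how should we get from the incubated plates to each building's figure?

Your buildings share a supply and pipe material, but the annex has sixty times the heterotrophic count. Together with light use, warmer water and slightly lower pH, that suggests stagnation and chloramine loss. It could have more mycobacteria, but the residence hall could too, since a persistent residual favors them over their competitors.

A colony on 7H11 shows only that something survived cetylpyridinium chloride and grew on a rich medium. Spore formers, some gram-negative bacteria, related actinomycetes and molds can all do that. If just one in ten thousand annex heterotrophs survived, you would get about 600 colonies per liter, against ten in the residence hall. Counting everything could therefore inflate the annex figure, while overgrowth could hide its slow mycobacteria. Either error could redirect your budget.

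The treatment also kills some mycobacteria, and clumps count as single colonies, but those losses affect both buildings and are less obviously lopsided. The small pH and temperature differences should not matter once cells are on agar. Your several volumes help with crowding, though they cannot identify anything. Nor can qPCR on the water validate the colonies, because it also detects dead cells, which chloramine may leave in abundance. Appearance is unreliable, and acid-fast staining can pick up some related genera, so I would use your assay on the colonies themselves.

I would write this: “Read plates weekly for eight weeks, count each colony type separately on each sample's largest readable volume, and test five colonies per type per sample (all, if fewer) by mycobacterial qPCR, recording overgrown membranes as unreadable, never zero. Multiply each type's count by its confirmed fraction, sum these, divide by liters filtered, and report each building's median with its number of unreadable samples.” I cannot tell how much background will actually survive, but I am confident that the risk is uneven enough to justify confirming colonies before you choose a building.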